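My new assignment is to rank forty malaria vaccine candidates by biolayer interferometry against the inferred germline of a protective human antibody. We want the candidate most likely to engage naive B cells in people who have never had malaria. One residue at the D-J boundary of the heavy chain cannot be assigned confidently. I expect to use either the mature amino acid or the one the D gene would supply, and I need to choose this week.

Most recipients' precursors might carry neither. That happens in loops like that of the HIV antibody PG9, so I should check ours. I will search several unexposed donors' heavy chains for same-length CDR3s matching our reverted loop from D motif to end, with this position as a wildcard, counting each clonotype once per donor. A winner that holds across donors gives a workable probe, though it is not shown to select better immunogens. I will build with that residue and confirm hits on varied natural precursors, since binding my construct does not guarantee binding them.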